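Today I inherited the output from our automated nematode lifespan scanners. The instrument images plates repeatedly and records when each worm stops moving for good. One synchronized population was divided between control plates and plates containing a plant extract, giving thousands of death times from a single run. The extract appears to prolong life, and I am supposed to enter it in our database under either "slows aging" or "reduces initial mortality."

These death times come from worms sharing one run's food, temperature history and handling. Thousands of them narrow my intervals without sampling another run. In a Gompertz fit, a·exp(bt), baseline and slope compensate, so shifted early deaths could redistribute an unchanged benefit. I will record the hazard ratio and curves, leave the category blank, and schedule independent runs. Fitting each separately, I will compare treatment effects on b and log(a) using z = (effect₁ − effect₂)/√(SE₁² + SE₂²), classifying only if direction and size recur. This caution rests on limited mouse evidence, and my repeats will test it here.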